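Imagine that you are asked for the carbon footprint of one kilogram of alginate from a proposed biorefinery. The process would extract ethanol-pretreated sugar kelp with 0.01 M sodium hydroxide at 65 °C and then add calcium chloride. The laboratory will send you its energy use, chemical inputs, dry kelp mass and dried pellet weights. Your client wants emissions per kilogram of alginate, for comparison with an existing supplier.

Your whole footprint hangs on its denominator. These pellets contain more fucose than mannuronic acid, which measures a twentieth or less, and some alginate comes down only with ethanol. Divide by pellet weight and the odds are you will understate emissions per kilogram. Ask for fucose and both uronic acids in washed pellets, unwashed pellets and supernatants, with a known alginate establishing recovery. If pellets stay alginate-poor or alginate stays dissolved, first try totalling dry mass × recovery-corrected uronic acid fraction × 0.907 across both precipitates. Hold the supplier comparison until those analyses arrive.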